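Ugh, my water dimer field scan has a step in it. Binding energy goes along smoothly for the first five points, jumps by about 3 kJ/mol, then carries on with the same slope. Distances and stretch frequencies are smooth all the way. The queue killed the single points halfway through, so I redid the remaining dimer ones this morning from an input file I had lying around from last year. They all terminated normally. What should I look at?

Look at last year's input file. A constant offset with the same slope suggests that the redone dimers used different settings from the monomer energies you're subtracting. The distances and frequencies would stay smooth because they came from the earlier jobs. Check that the step falls exactly at the first point you ran this morning.

Then diff the outputs on either side of it, since they also show defaults and the program version. I'd look first at the basis set, including diffuse functions and spherical versus Cartesian functions, which the number of basis functions usually gives away. Next check the dispersion correction and whether counterpoise was applied, as either can be worth about 3 kJ/mol for the water dimer. After that, compare the exact functional or frozen-core setting, density fitting and integration grid. The nuclear repulsion energy should also match that of the corresponding optimized structure, confirming that the right coordinates went in.

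The quickest test is to run point five with this morning's input. If it moves by the same 3 kJ/mol, you've found the source. Copy an input from one of the first five points, change only the coordinates and field, and redo the remaining dimers. Don't just shift them onto the line, because the offset may vary a little with field.

If point five comes out unchanged, check the subtraction. Your script may be reading a different energy line from the new outputs, or picking up an unfinished monomer job left by the queue kill. Working out points five and six by hand should expose either.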